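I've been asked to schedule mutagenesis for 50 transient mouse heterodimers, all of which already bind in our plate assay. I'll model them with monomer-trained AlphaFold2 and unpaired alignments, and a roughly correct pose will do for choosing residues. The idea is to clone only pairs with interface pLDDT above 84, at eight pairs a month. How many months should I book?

I needn't fret over whether the proteins interact, since the assay has settled that.

But my count would rest on a model's confidence in itself. A gate like that can pass outstanding answers reliably while shutting out adequate ones, which it struggles to tell from failures. I could therefore book too few months and abandon pairs with serviceable, medium-accuracy poses.

Interface energy can separate those from wrong poses better, probably because wrong partners often hardly touch. Interface pLDDT only nears it for very accurate models, and otherwise barely improves on pTM.

So I'll score before booking. Everything goes through Rosetta FastRelax, with backbone and side chains constrained and ramping off, then InterfaceAnalyzer with REF15. Since reports from other labs conflict, I'll compare energy with confidence on related solved complexes. If energy wins, I'll count pairs with a model at about −16 or lower, including those of middling confidence, and divide by eight.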